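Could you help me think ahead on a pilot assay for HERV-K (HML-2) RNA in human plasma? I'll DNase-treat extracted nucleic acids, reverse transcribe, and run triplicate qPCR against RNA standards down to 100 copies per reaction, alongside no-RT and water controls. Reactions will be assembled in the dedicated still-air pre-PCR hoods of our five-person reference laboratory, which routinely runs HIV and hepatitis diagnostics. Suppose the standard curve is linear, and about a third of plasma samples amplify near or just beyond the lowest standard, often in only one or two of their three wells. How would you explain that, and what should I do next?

Let's start with what separates this target from HIV or hepatitis: everyone in the laboratory carries it. With roughly ninety HML-2 proviruses per haploid genome, one shed cell could supply tens to a couple of hundred templates, depending on our primers. That is already around our lowest standard. Hoods that keep viral diagnostics clean can admit that much human DNA unnoticed, and anything entering during setup arrives after the DNase.

Could scarce RNA give the same patchiness? Sampling causes dropouts at a few copies per well, whereas near 100 copies an efficient assay should amplify in all three. Isolated wells at that level suggest clumps of template, such as cell debris.

Would our controls cancel this out? Sporadic contamination hits wells independently, so a clean no-RT well cannot clear its neighbour, and a few blanks get far fewer chances than all our sample wells. Water also lacks plasma DNA, which might survive digestion, although that should track particular extracts more consistently. Our linear standards exclude neither source.

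So we should read these signals as probable human DNA, most likely introduced during setup, and call none positive yet. Next we run full plates of water, plus extraction blanks and equal numbers of interleaved RT and no-RT wells, adding an Alu assay for human DNA. Positive water implicates setup or reagents, while extract-specific no-RT signal implicates digestion. If setup is responsible, we move to ancient-DNA-style conditions, with filtered air, masks, suits and decontaminated reagents, and accept only reproducible, RT-dependent signal.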